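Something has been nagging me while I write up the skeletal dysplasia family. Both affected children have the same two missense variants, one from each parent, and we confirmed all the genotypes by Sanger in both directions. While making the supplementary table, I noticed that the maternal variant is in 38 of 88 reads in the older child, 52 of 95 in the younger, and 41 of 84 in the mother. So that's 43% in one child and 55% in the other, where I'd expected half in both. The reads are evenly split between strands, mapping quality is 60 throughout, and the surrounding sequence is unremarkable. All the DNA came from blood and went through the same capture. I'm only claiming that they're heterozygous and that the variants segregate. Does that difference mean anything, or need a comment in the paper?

No, the difference is ordinary sampling noise and needs no comment in the paper. All three results are what you'd expect from a heterozygote.

Each read is effectively a coin toss between the two alleles, so you only get half on average. At about 90 reads, the standard deviation of the allele fraction is just over 5 percentage points, which puts roughly 95% of true heterozygotes between 40% and 60%. The older child's 43% is six reads short of an even split, the younger's 55% is four or five over, and the mother's 49% is one short. Comparing the children directly gives a p value of roughly 0.12, so a gap at least that large would turn up at about one in eight of their shared heterozygous sites at this depth.

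Allele balance becomes worth investigating when it falls below about 30% or rises above 70% at good depth, or comes with strand bias or poor mapping. You have none of those, and bidirectional Sanger sequencing has independently confirmed the genotypes.

In the supplementary table, just give each person's genotype, variant reads and total depth for both variants, with a footnote noting Sanger confirmation. For the main text, this would do: "Both affected children were compound heterozygous for the two missense variants, one inherited from each parent. All genotypes were confirmed by bidirectional Sanger sequencing."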